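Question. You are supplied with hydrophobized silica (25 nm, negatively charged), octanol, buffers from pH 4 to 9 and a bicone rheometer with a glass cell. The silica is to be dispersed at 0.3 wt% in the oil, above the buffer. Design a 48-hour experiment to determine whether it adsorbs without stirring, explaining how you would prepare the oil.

Model answer. Location would here be inferred from one signal to which adjoining regions both contribute. Such signals exaggerate how much has crossed from one region into the other. In cell fractionation, for instance, proteins sealed in small vesicles remain in the supernatant and are scored as free in the cytosol.

Similarly, a bicone registers silica lying above the interface as though it were embedded. Octanol absorbs water, which probably destabilizes the dispersion. Particles repelled by the interface can then pile onto it, raising the modulus continually and falsely suggesting adsorption.

I would choose the oil by a settling test, since presaturation may aggravate the problem. For 48 hours, I would track haze and supernatant concentration in dry, partly wet and saturated octanol, plus dry octanol over buffer, all in glass at the working depth. If water promotes settling, I would start dry and disregard readings after appreciable deposition. I would also measure pendant drop tension against blanks at several pH values, with positive particles as a control. A decrease supports adsorption once impurities are excluded.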